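A hasty reader would say that liver flukes have recovered from hydroxyurea once they start growing again. After prolonged treatment at a high dose, however, their dividing stem cells stay scarce for days, possibly because the drug has killed them. A gene that stays low may be wrongly dismissed as unrelated to those cells.

Yeast offer a second example. They cope well with sorbitol alone, but many die when mating pheromone is added with it, and the reason is unknown. Dead cells stop making reporters, so two compatible responses appear to exclude each other. Each case involves assuming survival under conditions where nobody has established it.

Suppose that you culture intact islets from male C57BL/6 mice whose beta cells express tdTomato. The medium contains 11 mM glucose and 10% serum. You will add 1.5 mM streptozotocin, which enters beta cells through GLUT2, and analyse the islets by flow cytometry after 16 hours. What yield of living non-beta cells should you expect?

The tempting forecast, a nearly normal yield, rests on how the agent works and ignores how much is given. Heavy exposure can destroy cells that a mild one spares.

| Case | Reassuring fact | Overlooked loss |
|---|---|---|
| Flukes | Growth resumes | Dividing cells |
| Yeast | Sorbitol alone is tolerated | Doubly treated cells |
| Islets | Uptake favours beta cells | Non-beta cells |

The pattern warns that the forecast is too high, but cannot supply a threshold or a mechanism. You have to know that 1 mM selectively depletes beta cells under these conditions, while 1.5 mM kills nearly everything. Expect very few survivors of either type.

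These figures come from one laboratory, so compare vehicle with 0.5, 1.0 and 1.5 mM. Include shed cells and a viability dye. Dying beta cells lose tdTomato, so assign types only to living cells. Divide each living type's percentage of all cells by its vehicle value, and choose a dose that lowers the beta ratio while the non-beta ratio stays near one.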